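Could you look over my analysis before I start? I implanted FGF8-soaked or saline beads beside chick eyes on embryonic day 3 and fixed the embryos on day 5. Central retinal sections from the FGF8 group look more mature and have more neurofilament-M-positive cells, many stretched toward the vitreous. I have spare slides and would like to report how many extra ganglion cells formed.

Stain your spare slides for Islet1, Prox1 and DAPI, then count Islet1-positive, Prox1-negative nuclei across the retinal thickness, matching stage and central position. Precursors of every retinal neuron class briefly express neurofilament-M, so your increase could reflect more neurogenesis overall. Stretching toward the vitreous proves nothing, because amacrine and horizontal precursors travel that way too.

Since FGF8 may have accelerated development, also exclude cells positive for choline acetyltransferase in both groups, or cross-check with Brn3a. Cholinergic amacrine cells, normally detectable from day 6, would otherwise pass as ganglion cells.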